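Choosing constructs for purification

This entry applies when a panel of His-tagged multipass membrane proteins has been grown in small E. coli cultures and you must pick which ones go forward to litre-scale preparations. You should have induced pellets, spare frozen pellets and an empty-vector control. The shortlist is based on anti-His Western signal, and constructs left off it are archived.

1. Treat lysed cells with DNase I, then add room-temperature Laemmli buffer. Undigested DNA makes unheated samples viscous.
2. Incubate separate portions at room temperature and 37°C for about 45 minutes. Even 37°C can hide one very hydrophobic target while its neighbours blot well.
3. Blot equal loads with matching empty-vector controls, including a long exposure. How often warming matters is unknown, so compare for every target.
4. Rank each construct by its clearer specific band. Never archive one on warmed samples alone. Retest a spare pellet at room temperature, because the loss may be irreversible.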